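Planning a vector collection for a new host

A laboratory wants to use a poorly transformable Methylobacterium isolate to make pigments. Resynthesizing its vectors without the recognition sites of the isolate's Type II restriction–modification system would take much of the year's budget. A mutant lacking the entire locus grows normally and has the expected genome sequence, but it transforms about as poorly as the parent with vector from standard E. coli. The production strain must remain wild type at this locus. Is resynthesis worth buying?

The benefit of removing sites depends on how strongly the endonuclease restricts the vectors in the parent, and these data leave that undetermined. Deleting the locus also removed the methyltransferase, whose loss can derepress a methylation-dependent (Type IV) nuclease. That nuclease may attack the Dcm marks on E. coli plasmid, so the mutant may have traded one strong barrier for another. It would still grow and sequence normally, because no further mutation is required and its chromosome lacks the targeted mark. The frequency of this effect is unknown, so check before deciding.

1. Build a mutant with only the endonuclease inactivated and methylation preserved. This step matters most.

2. Isolate the same vector from E. coli, the parent and the whole-locus mutant. Transform all three Methylobacterium strains with each preparation, using independent batches of cells.

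3. For vector with unprotected sites, divide transformants per microgram in the endonuclease-only mutant by those in the parent. Calculate the interval on log efficiencies. Parent-derived vector should give a ratio near one.

4. Compare sources within the whole-locus mutant. A strong preference for its own vector over parent-derived vector suggests methylation-dependent restriction. If passage through E. coli erases the advantage, modification explains it rather than a plasmid mutation.

5. Express the methyltransferase alone in that mutant while growing competent cells, beside an empty-vector control. Repression of a second barrier predicts better transformation with methylated DNA and no change with the mutant's own.

6. If these tests are positive, search transcriptomes from the same growth conditions for upregulated nucleases. Deleting the right candidate should abolish the source effect. A promoter reporter with and without the methylation site tests for direct repression.

Base the purchase on step 3. A large ratio indicates roughly the gain available from removing the sites. Dismiss this system as an obstacle only if the ratio is tightly around one with unprotected DNA.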